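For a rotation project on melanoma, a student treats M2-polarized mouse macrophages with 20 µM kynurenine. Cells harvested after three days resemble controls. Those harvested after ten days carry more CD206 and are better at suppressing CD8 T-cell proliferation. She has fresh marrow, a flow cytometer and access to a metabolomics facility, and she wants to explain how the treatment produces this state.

1. Why is the usual move, inhibiting kynurenine's receptor AhR, insufficient?

It assumes that the compound added is the compound acting. Over ten days, macrophages can process kynurenine into quinolinate, the likelier mediator, so the precursor may receive credit for its product's work.

2. Which experiment distinguishes these explanations?

She should compare vehicle, kynurenine and quinolinate, using 20 µM of each metabolite, in the presence and absence of the kynurenine 3-monooxygenase inhibitor UPF648. She should measure CD206 and suppression around days 6 and 10, starting near five T cells per macrophage so that controls barely suppress. The facility should verify that UPF648 lowers quinolinate. Losing kynurenine's effect while keeping quinolinate's shows that conversion matters. A response that survives verified inhibition favors direct signaling or another branch.

3. If conversion matters, what should she test afterward?

Released quinolinate is proposed to activate NMDA receptors, causing Foxo1 phosphorylation and loss, which lets PPARγ raise CD206. NMDA should therefore mimic quinolinate, and an antagonist should cancel its effect. Since the receptor evidence is largely pharmacological, she should also try knockdown.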